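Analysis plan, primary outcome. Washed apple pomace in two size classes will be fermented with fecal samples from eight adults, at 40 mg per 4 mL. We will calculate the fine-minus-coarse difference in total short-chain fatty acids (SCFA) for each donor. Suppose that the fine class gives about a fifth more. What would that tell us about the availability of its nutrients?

The customary analysis would run a paired test and call the gain improved availability. That test establishes a size effect but not its cause. Glass beads, despite providing no nutrition, produce a modest SCFA rise in human stool communities grown for 24 hours in minimal medium with 5% glucose, and the rise is greater with finer beads. As laboratories report differing results, we will check this in our system first.

Each donor will supply cultures with no beads and with washed, autoclaved beads of both pomace sizes, at 40 mg and 1 g. These will share one glucose dose within each series: 5% in Bacteroides minimal medium, or a pomace-equivalent yield in our medium. We will compare 24-hour SCFA and pH within donors.

No rise, with tight replicates, will mean that glass has little influence under those conditions. A rise only at 1 g will count as unresolved, given the limited surface of glass. Bead values will not be subtracted, because surfaces and carbon supply differ. If fine beads exceed coarse beads at matched mass, we will report the gain as a size effect that availability may not fully explain.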